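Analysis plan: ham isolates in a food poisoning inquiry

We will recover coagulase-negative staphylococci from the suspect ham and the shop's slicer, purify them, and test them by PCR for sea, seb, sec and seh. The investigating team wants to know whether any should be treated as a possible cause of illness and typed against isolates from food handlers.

Selection for typing will depend on gene copies per genome. In these organisms, template a thousand to millions of times below carrier levels can give a faint band with the correct sequence. Some traces remain detectable by qPCR through five single-colony passages, so restreaking and sequencing the product could implicate a noncarrier.

Each PCR-positive isolate will be freshly extracted and tested by duplicate qPCR, using 100 ng of DNA, for the target and single-copy tufA. Plates will include a verified carrier, a noncarrier, an extraction blank and a no-template control. Target signal in a negative control will require cleanup and a repeat.

We will subtract the tufA Ct from the target Ct and compare this difference with the carrier's. Provided tufA amplifies normally, abundance near or above the carrier's will establish carriage. A normalized delay of about ten cycles or more, or no target amplification, will be recorded as a PCR signal only. Intermediate isolates will be retested from several colonies.

Only confirmed carriers will go forward for typing as possible causes.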